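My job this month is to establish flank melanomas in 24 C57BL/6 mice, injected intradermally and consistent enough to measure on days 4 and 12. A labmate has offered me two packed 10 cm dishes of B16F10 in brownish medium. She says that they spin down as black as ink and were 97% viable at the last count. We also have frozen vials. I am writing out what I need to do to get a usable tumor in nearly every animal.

Taking her dishes would save time, and black seems a natural color for melanoma. However, the B16F10 cells that graft best pellet gray to white. At 80–100% confluence they darken and become dendritic, and I should expect small or absent tumors. They have probably shifted toward slower, more differentiated growth, which a viability count cannot reveal. I will start from the freezer.

1. I'll thaw into DMEM with 10% serum, make the first split at 50–60% confluence, and use the cells after three to five passages.
2. I'll hold every passage below 80%, or about 6 × 10^6 cells per dish. This needs the most care, because a seed of 1.5 × 10^6 can get there in a day. I'll measure their growth and plate extra dishes to cover the 4.8 × 10^6 cells I need, plus syringe losses.
3. I'll look at every pellet. If one is black, I'll discard that culture and thaw again. Darkening medium and branching cells will also warn me.
4. At harvest I'll require 95% viability or better, put the suspension on ice, and finish within the hour.
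5. I'll shave mice aged seven to nine weeks and leave out any with gray or black skin, which is thickened by hair growth and tends to leak.
6. I'll deliver 2 × 10^5 viable cells and tug the skin. A bleb that stays behind is too deep.

By day 4, most tumors should be 2–4 mm, with at least 22 of 24 above 2 mm. Otherwise I'll revisit color, density, counts, viability and depth. Tumors below 2 mm seldom pass 5 mm by day 12, so I am deciding now to drop them before any group assignment. The rest may still span 5–15 mm.

The color rule rests on one laboratory's work and does not prove that melanin is responsible. If I change medium or subline, I'll check it against sparse cultures and actual tumor sizes.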